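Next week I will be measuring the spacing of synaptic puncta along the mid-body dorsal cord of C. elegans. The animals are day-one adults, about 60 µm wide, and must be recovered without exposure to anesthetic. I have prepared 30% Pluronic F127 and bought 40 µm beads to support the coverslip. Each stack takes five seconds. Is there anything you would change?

Your 40 µm beads compress these adults by only a third, giving too little grip on the glass. Expect tens of microns of movement per stack, which improves on roughly 120 µm uncompressed but still corrupts puncta spacing.

Switch to 30 µm beads in the cold gel and press until the coverslip meets them. Halving the worms' thickness should leave just 1–2 µm, and they recover well from sessions under ten minutes.

Evidence across labs is mixed, so time-lapse a few animals at five-second intervals before collecting data.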